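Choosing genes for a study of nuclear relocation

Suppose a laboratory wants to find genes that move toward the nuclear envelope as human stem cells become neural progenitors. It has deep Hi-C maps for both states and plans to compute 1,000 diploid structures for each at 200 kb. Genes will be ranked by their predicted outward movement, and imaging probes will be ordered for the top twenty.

The ranking subtracts one radial position from another, so it inherits the errors of both. Those positions depend on a multitude of infrequent contacts between chromosomes. Discarding everything under about 1% distorts them, and the distortions need not cancel between cell states. Even a threshold of 0.008 removes necessary information.

For both populations, lower the interchromosomal threshold to about 0.002, independently of the intrachromosomal setting. This deliberately retains contacts expected in only two structures per thousand. Introduce contacts in descending order of probability, repeating contact assignment and coordinate optimization to convergence at each level. Continue even when violations are scarce, since that score covers only the contacts already included.

Before ranking, compare radial profiles and compartment segregation over the final levels and over independent runs. A profile that varies more with threshold than with run remains unsettled. Then subtract each gene's mean normalized radius in stem cells from that in progenitors.

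The recommended value has only simulated, noise-free support, so check the models against unfitted lamin DamID or imaging before buying the full probe set.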